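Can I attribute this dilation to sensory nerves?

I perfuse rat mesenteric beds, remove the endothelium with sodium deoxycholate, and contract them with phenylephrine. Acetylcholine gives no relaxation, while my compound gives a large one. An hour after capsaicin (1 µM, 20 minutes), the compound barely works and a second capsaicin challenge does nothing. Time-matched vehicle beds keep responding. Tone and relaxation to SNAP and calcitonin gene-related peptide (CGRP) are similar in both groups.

Yes, that is the reasonable reading. Capsaicin can mislead in beds with intact endothelium, where the CGRP it releases suppresses nitric oxide production while prostanoids keep acetylcholine relaxation looking normal. You removed the endothelium before testing, and your compound worked without it, so there was no endothelial contribution for capsaicin to take away.

Your repeat challenge confirms desensitization, the vehicle beds account for rundown, and the SNAP and CGRP responses show that the muscle remains responsive. Report the result as evidence for endothelium-independent dilation mediated by capsaicin-sensitive sensory nerves.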